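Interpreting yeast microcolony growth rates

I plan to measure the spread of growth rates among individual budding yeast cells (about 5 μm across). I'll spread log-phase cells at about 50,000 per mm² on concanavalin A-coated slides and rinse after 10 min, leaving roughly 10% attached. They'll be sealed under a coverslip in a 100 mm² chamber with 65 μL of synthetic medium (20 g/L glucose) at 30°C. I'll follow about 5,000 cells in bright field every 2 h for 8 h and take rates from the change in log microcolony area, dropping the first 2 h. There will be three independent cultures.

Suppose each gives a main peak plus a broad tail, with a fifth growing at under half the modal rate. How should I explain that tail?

Yeast cultures do contain slow growers, so I'm tempted by a biological explanation, but first I want to check how much room these cells have. Ten percent of 50,000 leaves 5,000 per mm². With random placement, the mean nearest-neighbour distance is about 7 μm between centres, for cells 5 μm wide. They cover about a tenth of the surface from the outset.

Assuming a doubling time of roughly 90 minutes, eight hours gives about a fortyfold increase. Many neighbours will touch within the discarded first two hours, and the surface will be essentially full by about five. Colonies will merge or pile upwards, so area will stop tracking biomass. Those hemmed in earliest will look slowest, which could easily affect a fifth of them.

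Then I check the medium. The chamber holds 500,000 cells, however few I follow, which is about 8 million per mL. Unrestricted growth would take that to roughly 300 million per mL, beyond what this medium normally supports. Nutrient depletion and accumulating products should therefore slow growth late in the run. Glucose diffuses too quickly to differ much between close neighbours, so I'd expect depletion mainly to depress all the rates, and physical crowding to spread them out. Three cultures plated alike would reproduce both effects.

I wouldn't attribute this tail to intrinsic growth differences. Crowding and merging are the likeliest main explanation, and any true slow subpopulation is hidden within it. I'd repeat with about a hundredfold fewer cells, applying roughly 500 per mm² to leave 50 per mm². That still gives 5,000 across the chamber, with nearest neighbours about 70 μm apart and ample medium. I'd stop each track before contact and check that rate is independent of neighbour distance. A tail that persists then can be read as real heterogeneity.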